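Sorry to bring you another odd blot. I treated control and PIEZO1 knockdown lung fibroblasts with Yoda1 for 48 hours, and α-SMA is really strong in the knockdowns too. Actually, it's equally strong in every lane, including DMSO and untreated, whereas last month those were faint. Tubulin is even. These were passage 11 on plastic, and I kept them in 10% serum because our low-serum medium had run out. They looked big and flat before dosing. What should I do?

Your fibroblasts have most likely become myofibroblasts before you dosed them. Stiff plastic, 10% serum and extended passage all push them that way, and it fits both the big, flat cells and the strong untreated lanes. Some may also be senescent by passage 11. With the baseline that high, this blot can't tell you anything about Yoda1 or PIEZO1.

Thaw an earlier vial, ideally passage 3 to 6, and wait for the low-serum medium, or make it from your basal medium with 0.5% serum if that matches your usual recipe. Let the cells attach, give them 24 hours in low serum, and dose in that medium at last month's density. Keep the serum lot the same if you can, since its TGF-β content varies.

Before repeating the knockdown, run a small pilot of early and passage 11 cells in low and 10% serum, with and without TGF-β1 at 2 to 5 ng/mL for 48 hours. That separates passage from serum, and you're ready when untreated cells are faint and TGF-β1 gives a clear rise. Don't count on rescuing the old culture, because activation on plastic often persists.

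Today, if you have last month's lysate, run it beside the new samples with less protein and a short exposure. If it's still faint, the change is in the cells. If it's now strong too, check antibody dilution and saturation, which can also hide differences between lanes.

Should young cells stay high in low serum, culture them on collagen-coated gels of about 1 to 2 kPa for several days, bearing in mind that stiffness also affects PIEZO1 signalling. For the real repeat, keep the TGF-β1 control and confirm knockdown at harvest. A quick photograph before dosing is worth taking, as it may save you the next blot.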